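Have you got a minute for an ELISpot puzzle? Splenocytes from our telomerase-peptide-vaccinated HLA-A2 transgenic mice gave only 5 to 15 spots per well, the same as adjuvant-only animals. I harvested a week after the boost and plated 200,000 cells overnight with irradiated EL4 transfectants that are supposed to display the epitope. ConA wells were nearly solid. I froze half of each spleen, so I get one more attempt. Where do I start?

Start with the EL4 transfectants, since ConA shows your splenocytes respond but says nothing about presentation. Before thawing, stain them for A2 and check the construct, because fully human A2 engages mouse CD8 poorly.

- Rest thawed cells for a few hours, then plate 400,000 per well with 10 µg/mL free peptide, which splenocytes present themselves.
- Include irrelevant peptide, ConA, any vaccine helper peptide, and EL4 transfectants with and without peptide.
- Reserve cells for six days with peptide, adding IL-2 on day two, to catch rare responders. Treat adjuvant controls identically.

If free peptide works and unpulsed EL4s don't, blame the presenters. A2/Kb single-chain trimers with mouse beta-2 microglobulin and Y84A or a disulfide trap can go unrecognised. If that's your construct, try human beta-2 microglobulin, native Y84 and H74L, though which change matters is unknown.

A response only after expansion suggests weak priming. If neither free peptide nor expansion works, confirm the mice express A2 and revisit the adjuvant and CD4 help.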